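After cells are treated with peroxide, a protein's monomer band can almost vanish from a non-reducing Western blot while larger bands appear. Yet reducing the lane after separation can reveal that most detected protein ran at or near monomer size all along. Monomer loss alone therefore does not establish how much protein entered disulfide-linked complexes. Nor does restoring the band by reducing the lysate, which erases the size differences before separation.

One untested explanation is that a small, reversible modification hides monomer from the antibody. Its rival is that large complexes enter or leave the gel poorly, so leftover monomer dominates the signal.

To see which species contain your protein, run a diagonal gel. Here it has not been compared with an independent measure, so do not convert its spots into fractions of total protein.

1. Treat cells with 100 mM N-ethylmaleimide for 5 minutes before lysis to block free thiols.
2. Separate 30 µg of unreduced protein on a 4–12% gel at 60 V.
3. Excise the lane and soak it in 400 µL of 500 mM dithiothreitol (DTT) at 65 °C for 15 minutes. In practical experience, restoring detection can take 250–500 mM.
4. Lay the strip across a second gel, overlay reducing buffer, run at 80 V and blot. Monomer lies on the diagonal, and protein released from complexes falls below it.

If your lane loses total signal, run treated and untreated lysates on both halves of a non-reducing gel. Soak one half as above and the other identically without DTT, then blot and image together without saturation. If DTT raises the treated-to-untreated monomer ratio, monomer was missed, so do not equate its loss with complexes. If the ratio stays low, search the larger species and the well, but leave proportions unassigned, because the soak may have failed to restore detection.

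The discrepancy occurs with the transcription factor MITF in cultured human melanocytes briefly given 100 µM peroxide. Other proteins with missing signal need the check too, although some, such as peroxiredoxin 1, shift visibly into dimers.

Paired non-reducing and reducing blots suffice to show that reducible larger species form. If strongly reduced lysate also lacks the band, check extraction, expression or degradation. Use ordinary densitometry when the upper bands gain what the monomer loses and the lane total matches the reduced sample. Otherwise, separate first and reduce afterwards before saying where the protein went.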